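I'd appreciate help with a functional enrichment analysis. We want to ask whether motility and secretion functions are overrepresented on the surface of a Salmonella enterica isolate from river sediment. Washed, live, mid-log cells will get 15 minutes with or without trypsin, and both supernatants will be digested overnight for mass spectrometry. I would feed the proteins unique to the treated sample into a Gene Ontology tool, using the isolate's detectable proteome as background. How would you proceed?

Your input list could create that enrichment. In live Salmonella enterica, depending on strain, secreted FlgM and Sip proteins appear with trypsin yet go undetected in digested controls. With the cause undetermined, subtraction cannot place them on the surface, and they carry the very annotations you are testing.

Compare known secreted proteins between samples first. Subtract those recovered similarly, and verify secretion if none appear. Report trypsin-only ones separately as protease-dependent recovery. Confirm surface candidates independently, for instance by antibody staining of intact cells, and admit those secreted proteins to the enrichment input only once confirmed.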